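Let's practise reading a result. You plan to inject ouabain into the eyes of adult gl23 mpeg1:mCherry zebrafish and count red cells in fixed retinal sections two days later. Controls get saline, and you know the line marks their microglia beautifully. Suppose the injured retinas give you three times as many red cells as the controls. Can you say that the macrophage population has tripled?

You cannot, because the two counts aren't equally complete. In controls, this reporter labels all the leukocytes that an L-plastin antibody finds. Two days after ouabain, some vacuolated, macrophage-like cells stain for L-plastin yet show no red. We don't know why, or how large their share is. Your ratio leaves them out on the injured side only, however good the controls look. So stain for L-plastin and count every nucleus it surrounds, red or not. Report the change in leukocytes, and say "macrophages" only where morphology or a marker like mfap4 backs you up.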